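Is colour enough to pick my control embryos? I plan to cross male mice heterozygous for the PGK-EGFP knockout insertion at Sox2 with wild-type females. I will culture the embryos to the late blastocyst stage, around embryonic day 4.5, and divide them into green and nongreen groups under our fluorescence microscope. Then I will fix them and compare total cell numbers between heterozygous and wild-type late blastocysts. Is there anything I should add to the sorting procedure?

Yes, colour is enough here, and you can sort in the ordinary way.

Dark controls become a problem when embryos are sorted before their reporter is bright. In mouse embryos, paternally inherited PGK-EGFP at Sox2 is weak until the blastocyst stage. Someone sorting morulae from your cross would risk putting carriers among the wild types, which would blur any difference in cell number.

You are sorting late blastocysts, and by then this line is past its weak period. The reporter also comes from the father, so the eggs contain no maternally deposited EGFP that could make noncarriers glow.

Here is the procedure.

1. Set up the cross and culture the embryos together as planned. Expect about half to be carriers, with the usual variation between litters.
2. On the day of sorting, collect the late blastocysts into drops of warm handling medium. Prepare two labelled destination dishes.
3. View the live embryos with the EGFP filter set, using the same illumination and exposure throughout. Keep their time outside the incubator short.
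4. Move green embryos into the heterozygous dish and nongreen embryos into the wild-type dish. Record the number in each group and the litter they came from.
5. Fix the two groups separately at the same time, and stain their nuclei under identical conditions.
6. Give the samples coded names, acquire image stacks through each whole embryo and count the nuclei.
7. Decode the samples and compare cell numbers, accounting for litter in the analysis.

Your green embryos retain a working Sox2 copy from their wild-type mothers, so describe them as heterozygotes, just as you propose. The sorting procedure needs no additional genotyping or preliminary imaging. Sort on day 4.5 and use the nongreen late blastocysts as your controls.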